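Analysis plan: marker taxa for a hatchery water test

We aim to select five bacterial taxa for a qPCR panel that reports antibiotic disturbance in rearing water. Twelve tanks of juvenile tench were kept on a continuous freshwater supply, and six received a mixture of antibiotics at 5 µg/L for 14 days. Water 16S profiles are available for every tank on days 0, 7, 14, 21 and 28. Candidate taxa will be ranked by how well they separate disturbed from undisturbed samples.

Before ranking taxa, we will label each date by the water's divergence from same-day controls, using Bray–Curtis distances at equal depth and PERMANOVA across tanks. Treated water counts as disturbed only where treated-to-control distances clearly exceed control-to-control and baseline distances. Low doses can take two weeks to show, and water can lose the shift within a week of washout while skin stays altered. Pooling all post-dose samples could therefore favour markers of tank identity. Because evidence for these timings is limited, we will check every date, label control-like washout water "no detectable disturbance" and omit ambiguous sets.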